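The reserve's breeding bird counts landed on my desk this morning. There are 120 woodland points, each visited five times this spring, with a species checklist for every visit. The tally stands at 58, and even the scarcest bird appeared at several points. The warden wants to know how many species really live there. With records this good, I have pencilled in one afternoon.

Good coverage could be my difficulty. For augmented occupancy models in JAGS with Beta(0.001, 1) inclusion, richness R-hat is worst, above 1.5 or even infinite, when hardly anything was missed, because inclusion indicators seldom flip. Thin data usually mix better but give broad, often inflated totals.

I'll average the chance of missing a species, [1 − ψ(1 − (1 − p)^5)]^120, over pilot distributions of occupancy ψ and detection p. If it's negligible, I won't count on extra iterations. I'll vary the starting indicators, read each richness trace, check hyperparameters separately and disclose any sticking.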